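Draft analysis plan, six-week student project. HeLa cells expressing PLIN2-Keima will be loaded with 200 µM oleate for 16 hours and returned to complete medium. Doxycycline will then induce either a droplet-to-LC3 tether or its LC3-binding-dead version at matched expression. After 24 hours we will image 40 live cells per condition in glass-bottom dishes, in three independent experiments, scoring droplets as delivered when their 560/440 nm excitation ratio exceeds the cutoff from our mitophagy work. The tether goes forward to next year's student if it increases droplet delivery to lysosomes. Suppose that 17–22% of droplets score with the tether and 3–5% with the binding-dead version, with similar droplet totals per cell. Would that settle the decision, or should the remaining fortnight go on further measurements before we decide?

Let's start with the borrowed cutoff, since Keima on a droplet need not give the same ratio as Keima on a mitochondrion. A misplaced cutoff would change the absolute percentages, but both conditions have the same reporter and optics, and the low control score shows that ordinary droplets fall below it. Could LC3 binding push them over without delivering them? It might cluster droplets or wrap them in autophagosomal membrane, but clustering mainly changes brightness, which the ratio cancels, and unfused autophagosomes are close to neutral. A large ratio shift needs acid.

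We should also ask whether the tether cells get more reporter into lysosomes by another route. PLIN2 can be degraded there without its droplet, but that background should occur in both conditions, as should any effects of oleate withdrawal, doxycycline or extra protein on the droplet surface. To blame it, we would need LC3 binding to strip off PLIN2 selectively and create many acidic objects that we mistake for droplets. Those would tend to add to the count, and the totals are similar. That doesn't strictly exclude the idea, but nothing here favours it over delivery of the droplets we tethered.

Could the fraction rise because the denominator shrinks? The similar totals dispose of that too. Nor should it worry us that they haven't fallen, because Keima resists lysosomal proteases and delivered droplets can remain countable. We haven't shown that lipid is broken down faster, but our criterion was delivery.

That leaves noise. Our real sample size is three experiments, however many cells we image, but even the lowest tether value, 17%, is more than three times the highest control value, 5%. If those ranges cover the independent experiments, another repeat is very unlikely to reverse the comparison.

So yes, that result would settle it, and I would be confident in passing the tether on. We can spend the fortnight writing up, with no further measurements.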